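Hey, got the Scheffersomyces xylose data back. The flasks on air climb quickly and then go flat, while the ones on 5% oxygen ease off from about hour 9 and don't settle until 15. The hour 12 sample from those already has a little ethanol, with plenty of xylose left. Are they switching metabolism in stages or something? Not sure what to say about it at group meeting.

Probably not in stages. Assuming these are oxygen transfer curves, it looks like a gradual slide into oxygen limitation. Air gives a sharp corner at the flask's transfer limit, but on oxygen-poor gas the curve can round off over hours. One likely reason is that the same uptake removes about four times the share of headspace oxygen at 5%, so the driving force for transfer shrinks as demand grows. Lower dissolved oxygen may also restrict respiration over more of the climb. Scheffersomyces ferments when oxygen runs short, while still respiring, so a little ethanol at hour 12 fits.

Before the meeting, I'd check three things:

1. Compare plateau heights. With matching fill and shaking, the 5% plateau should be roughly a quarter of that on air if both are transfer limited.
2. Look at individual traces. A reproducible dip or second rise in the rate would make stages more plausible. In the raw oxygen signal, sizeable drops during valve closures and downward drift across cycles would support headspace depletion.
3. Measure ethanol and xylitol in any saved samples. Ethanol should begin around the bend and keep accumulating.

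If doubt remains, repeat at 5% with half the fill volume, sampling parallel flasks every two hours from hour 6 to 18. A later bend and higher plateau would confirm oxygen limitation, while an unchanged curve would point to the medium or pH.

You could say: "At 5% oxygen, the cultures appear to become progressively oxygen limited from hour 9, with fermentation alongside respiration by hour 12. We have no evidence of distinct stages."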